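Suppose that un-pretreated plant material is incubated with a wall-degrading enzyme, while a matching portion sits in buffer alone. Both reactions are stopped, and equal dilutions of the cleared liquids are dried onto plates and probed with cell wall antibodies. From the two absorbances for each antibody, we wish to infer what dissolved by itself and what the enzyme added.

Let B be the plate-binding glycan that dissolves unaided, E the enzyme's net contribution, and f the fraction remaining soluble after stopping. In the assay's linear range, with response factor k, the blank-corrected signals are kfB for the control and kf(B + E) for the digest.

Their difference is kfE. Thus, even if f is identical in both tubes, subtraction neither reveals nor repairs a loss.

For arabinogalactan and rhamnogalacturonan-I, 5 minutes at 95 °C can push f well below one, probably because attached proteins precipitate. Those proteins would be dissolved, so removing solids first should not help. Evidence is too sparse to supply a general f.

We must therefore avoid heating. Chill on ice for 5 minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, filter cold at 0.2 µm, snap-freeze and store at −80 °C.

Heated and unheated enzyme-free controls share k and B, so comparing them isolates the effect of heat. Permit heating only where they agree within replicate variation. Because cold preserves enzymes, also check whether enzyme added just before coating lowers its substrate's signal. If so, read that substrate from a heated aliquot.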